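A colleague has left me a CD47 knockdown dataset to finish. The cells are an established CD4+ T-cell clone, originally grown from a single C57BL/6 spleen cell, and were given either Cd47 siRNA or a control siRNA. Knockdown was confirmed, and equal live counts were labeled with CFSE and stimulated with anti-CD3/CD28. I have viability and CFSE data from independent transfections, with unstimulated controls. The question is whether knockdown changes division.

I'll analyze CFSE dilution in live singlets as usual and compare knockdown with control within each transfection. The existing channels are sufficient.

CD47 loss together with this assay does make me check where the cells came from. When T cells are freshly enriched from spleen with a cocktail that clears NK cells through CD49b, CD11b and B220, immature NK cells lacking those markers remain. CD47-deficient animals contribute more of them, and their division gets mixed into the readout. With that material, I would want CD3, CD4, CD8 and NK1.1 measured in both groups before and after culture.

These cultures descend from one T cell, however, and CD47 was reduced in the dish. There is no splenic NK population to carry over, and no animal in which knockdown could have changed NK development. Matching the live counts already matched the T-cell numbers.

I'll locate the starting peak using the unstimulated samples, apply the same gating rule to both conditions, and average the technical wells. Then I'll report the paired differences in divided fraction, alongside viability and knockdown efficiency.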